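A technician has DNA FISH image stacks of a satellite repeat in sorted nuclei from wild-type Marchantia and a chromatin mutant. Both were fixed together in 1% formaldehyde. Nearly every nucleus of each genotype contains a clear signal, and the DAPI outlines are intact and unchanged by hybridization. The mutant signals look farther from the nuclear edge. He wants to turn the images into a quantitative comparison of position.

A hasty verdict that fixation had biased these images would discard usable data. Observed distances come only from nuclei that hybridize, so the observed distribution is the true one weighted by the chance of detection. Bias arises when formaldehyde hides signals in one genotype, which calls for lighter fixation of both. Here nearly every nucleus shows signal, so the weights are all close to one. Keep the 1% preparations, measure from each signal's centre to the nearest DAPI edge, and compare genotypes as usual, reporting nuclear sizes and detection rates.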